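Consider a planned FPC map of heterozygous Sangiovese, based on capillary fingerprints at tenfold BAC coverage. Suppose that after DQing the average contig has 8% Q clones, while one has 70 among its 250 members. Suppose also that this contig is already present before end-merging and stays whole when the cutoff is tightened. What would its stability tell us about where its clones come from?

The telling detail is 70/250, or 28% Q clones, remaining after DQing. Grapevine chimeras that survive the DQer mostly retain about 20% or more.

Start from what FPC measures. Its score reflects shared band sizes and contains no chromosome information. Tightening the cutoff, as the DQer does, removes only weaker matches. It follows that strong band sharing preserves a join whether it is true or false. Chimeras can indeed form before end-merging, and most of those persist at 1e-60. Neither early origin nor stability establishes a single source.

Position must therefore come from independent markers or end sequences. Since one clone can be misplaced, require at least two on each of two chromosomes to call a chimera.

Q fraction cannot substitute, as large contigs mixing haplotypes might collect Q clones anyway, and labs disagree on its value. So calculate chimeric contigs divided by contigs examined in your own map, for those at 20% or more and for low-Q ones matched in size and anchor count. Try ranking by Q only if the first rate is clearly higher. For this contig, obtain anchors and split if they meet the two-chromosome rule.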